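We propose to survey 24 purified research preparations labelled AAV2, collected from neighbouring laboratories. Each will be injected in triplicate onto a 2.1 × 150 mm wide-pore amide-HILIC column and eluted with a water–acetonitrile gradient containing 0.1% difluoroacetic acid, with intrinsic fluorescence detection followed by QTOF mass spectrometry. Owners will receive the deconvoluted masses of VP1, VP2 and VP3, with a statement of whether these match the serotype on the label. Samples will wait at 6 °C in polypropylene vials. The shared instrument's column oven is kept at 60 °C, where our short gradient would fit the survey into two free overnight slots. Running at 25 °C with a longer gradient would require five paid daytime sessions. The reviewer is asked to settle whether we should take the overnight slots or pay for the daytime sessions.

The main worry with 60 °C is that hot acid can cleave proteins, particularly at Asp-Pro bonds. But our samples wait at 6 °C and meet the heat only for minutes, in a mobile phase rich in acetonitrile. Limited cleavage would add small fragment peaks while leaving the surviving proteins at their proper masses. Deamidation is slow in acid and adds only about 1 Da per event, whereas common serotypes generally differ by tens to hundreds of daltons. Unfolding does no harm, since we need the capsids to come apart, and warmth usually improves protein peak shape and recovery.

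Could the short gradient cost us essential resolution? VP1 and VP2 might overlap, and each is typically only about a tenth as abundant as VP3. That would matter if we were promising ratios from fluorescence areas or measurements of modified forms. We are promising masses, and proteins of roughly 82, 67 and 60 kDa can be deconvoluted even when their peaks partly overlap. Any extra separation at 25 °C would be unlikely to change what we tell an owner.

So how could we send out a convincing but wrong verdict? Triplicates would agree with each other even if all three shared a mass offset, whether from calibration, adducts or the hot column. We are assuming that authentic AAV2, run under these conditions, returns the masses we expect after normal N-terminal processing. The preparations cannot independently establish that, because their identity is the question. Paying for daytime sessions would not establish it either, but a known sample would. Reinjecting that sample at the end would also reveal drift or loss to the vial during the wait.

That leaves capacity. We have 72 injections, or 36 a night. Assuming a 20 minute cycle, that is 12 hours, consistent with the planned fit, and two reference injections would add about 40 minutes.

We should take the overnight slots at 60 °C, opening and closing each night with a verified AAV2 preparation. I am highly confident that this will serve the survey as well as the paid sessions would.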